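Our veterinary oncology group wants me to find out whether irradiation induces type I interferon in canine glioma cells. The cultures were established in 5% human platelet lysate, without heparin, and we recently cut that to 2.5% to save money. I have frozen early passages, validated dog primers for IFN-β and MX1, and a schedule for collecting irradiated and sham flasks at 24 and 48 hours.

The sham flasks control for handling, but they still contain lysate. That supplement can activate IRF3 and interferon signalling in human glioblastoma cells, and halving it to 2.5% does not abolish the effect. I have no evidence for dog cells, so I must check. Prior activation could flatten the radiation response or prime an exaggerated one.

I will thaw into the familiar medium, then divide the cells at first passage between lysate and 10% fetal bovine serum. I will allow two or three passages initially, since the recovery time is unknown.

Next I will harvest unirradiated flasks of equal density at both timepoints, from three independent cultures. Phospho-STAT1 blots and both transcripts will reveal any shift, provided I calculate 2^(−ΔΔCt) against the bovine serum shams throughout.

Irradiation can begin in bovine serum once that baseline is low across passages and the cells respond to canine interferon and transfected poly(I:C). If it remains high, I will adapt for longer or find cells never exposed to lysate.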